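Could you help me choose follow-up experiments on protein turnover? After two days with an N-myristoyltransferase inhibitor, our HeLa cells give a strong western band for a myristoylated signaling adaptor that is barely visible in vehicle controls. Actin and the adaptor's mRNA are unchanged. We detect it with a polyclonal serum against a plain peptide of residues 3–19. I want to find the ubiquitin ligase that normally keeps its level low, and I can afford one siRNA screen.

Bands like these arise from antibody binding, which reflects both protein amount and epitope accessibility. Your inhibitor makes newly synthesized adaptor lack myristate, so it resembles the immunogen. Serum against such a peptide can be almost blind to the myristoylated form, even after SDS and with Gly2 outside the peptide. Your band could therefore brighten with no change in abundance, leaving no ligase to find.

Before buying the screen, blot dilutions of both lysates with the serum and an antibody against a distant epitope. If the distant antibody also shows a rise, accumulation is real. Confirm slower turnover with a chase, then screen using that antibody. If its signal stays level, the serum is probably reporting loss of myristate, and these data give no reason to screen.

This behavior is known from one antiserum, so verify it for yours. Make adaptor with and without N-myristoyltransferase, confirm the 210 Da increase by intact mass, and compare serum signals at equal protein loads.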